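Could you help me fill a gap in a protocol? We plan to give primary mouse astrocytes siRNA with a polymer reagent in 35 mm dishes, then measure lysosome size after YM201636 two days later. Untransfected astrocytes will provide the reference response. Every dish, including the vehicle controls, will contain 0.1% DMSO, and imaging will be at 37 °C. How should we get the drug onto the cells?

The solvent is the usual worry with primary cells, but your DMSO is low and matched throughout. I'd look harder at the fact that only some dishes will have held another formulation before the drug arrives. Aspiration always leaves something behind, and if that residue takes a compound out of solution, dishes given the same medium receive different doses.

YM201636 has been seen to precipitate readily with various transfection reagents. Nobody has established why, or whether your polymer does it, so in your system this is a suspicion. If it holds, the siRNA dishes will respond less than the reference, and you could conclude that the knockdown protects lysosomes.

Wash at least three times with complete medium before dosing, even after two days. Warm at least 8 mL per dish, and dilute the drug in fresh medium that has never touched the polymer. For each wash, add about 2 mL of drug-free medium, rock and aspirate, without letting the cells dry. Handle all controls identically, and establish your astrocyte dose and timing in washed cells.

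Seeing vacuoles won't confirm full delivery, since in HeLa cells mild ones appear at just 100 nM. Instead, look for particles absent from the transfected vehicle dish, and compare mock-transfected with untransfected astrocytes given the same drug medium. If you find precipitate or a weaker mock response, add washes before raising the dose.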